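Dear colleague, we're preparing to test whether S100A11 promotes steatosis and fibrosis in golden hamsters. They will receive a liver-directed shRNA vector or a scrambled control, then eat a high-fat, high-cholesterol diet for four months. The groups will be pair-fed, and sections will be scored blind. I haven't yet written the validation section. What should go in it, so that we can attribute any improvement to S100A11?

Dear colleague, reviewers will first ask whether the treated animals simply ate less, and your pair-feeding answers that.

I would think more about how long the liver must live without the target. An shRNA can be perfectly selective for its transcript, and the tissue can still end up short of a second protein. When that shortage leaves no trace in RNA and doesn't appear in brief cultures, standard validation reports a specificity that the animals don't have.

In your experiment I would watch S100A10. Its loss lessens diet-induced fibrosis in mice, so it could supply some of the improvement that you mean to attribute to S100A11. Reports on steatosis point both ways, which means that it could either enlarge or hide a benefit there.

Keeping S100A11 suppressed can partly deplete S100A10 protein in mouse liver. This is known from just one model and has no established mechanism, so whether hamsters do the same is something you'll have to measure.

First confirm that your antibodies tell hamster S100A10 from S100A11. Then specify westerns and RT-qPCR for both, in the same treated and control livers, at one month and at four. Eight animals per group is a reasonable starting point, borrowed from mice. Write in that a fall in S100A10 protein will trigger an S100A10-only group, depleted to a similar extent, to settle the direction for fat. Reserve your claim about S100A11 itself until S100A10 is shown to be preserved or has been restored.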